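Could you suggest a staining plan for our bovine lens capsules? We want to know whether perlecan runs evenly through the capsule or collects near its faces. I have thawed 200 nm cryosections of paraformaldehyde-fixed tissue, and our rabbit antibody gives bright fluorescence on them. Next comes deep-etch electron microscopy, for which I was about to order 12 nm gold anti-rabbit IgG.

Put unconjugated goat anti-rabbit IgG between your primary and the gold, and order 12 nm gold anti-goat instead. The capsule is dense matrix, where a gold secondary can leave very few particles despite bright fluorescence. Bulky conjugates probably enter poorly, while a free antibody may reach buried primaries and give the gold more accessible targets.

Refix in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine. Block in 2% IgG-free BSA/PBS, then apply the primary, each overnight at 4°C. Avoid goat serum, which binds this gold. At room temperature, try the bridging antibody for two to three hours at your fluorescent secondary's concentration, with three 20-minute PBS washes before and after. Add gold at about 1:15 for two hours, wash three times for 10 minutes, and fix in 2% glutaraldehyde.

Evidence for the gain is limited, so compare counts with a gold anti-rabbit section and with no-primary and no-bridge controls. Allow up to roughly 10–15 nm of extra displacement, which is negligible across a capsule.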